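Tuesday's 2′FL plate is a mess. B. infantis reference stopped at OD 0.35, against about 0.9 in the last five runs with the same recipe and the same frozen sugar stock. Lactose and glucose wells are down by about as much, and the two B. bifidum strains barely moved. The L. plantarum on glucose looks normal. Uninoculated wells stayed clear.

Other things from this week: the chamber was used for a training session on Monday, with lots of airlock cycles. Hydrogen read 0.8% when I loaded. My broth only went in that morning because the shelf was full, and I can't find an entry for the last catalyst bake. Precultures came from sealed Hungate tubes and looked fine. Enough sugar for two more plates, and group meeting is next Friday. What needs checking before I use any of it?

Check the chamber and broth for oxygen first. The bifidobacteria suffered on control sugars too, while aerotolerant L. plantarum was fine, which points away from your 2′FL. These causes may have combined:

- Hydrogen was low after the airlock cycling. Check the cylinder and exchange gas until you reach your normal range, typically 2 to 3%.
- The broth had too little time to reduce. Give it 24 to 48 hours inside with loose caps and fresh cysteine at 0.05%. Bring plates and tips in early too, because plastic releases oxygen.
- The catalyst may be spent. Regenerate it according to the manual or swap in a fresh one.

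Then watch the oxygen monitor or a resazurin indicator overnight. If oxygen persists or hydrogen keeps falling, check the gloves and airlock seals for leaks.

Before spending any 2′FL, run the B. infantis reference and one B. bifidum on lactose, comparing fully reduced broth with broth brought in that morning. If only the reduced broth restores growth, reduction time was the problem. If both do, the chamber was. If neither does, inoculate the same broth in anaerobic Hungate tubes, and remake it if those fail too.

Once controls are normal, run one 2′FL plate, ideally by Tuesday, and keep the other in reserve. If the chamber is still unreliable, use small sealed cultures for the key strains.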